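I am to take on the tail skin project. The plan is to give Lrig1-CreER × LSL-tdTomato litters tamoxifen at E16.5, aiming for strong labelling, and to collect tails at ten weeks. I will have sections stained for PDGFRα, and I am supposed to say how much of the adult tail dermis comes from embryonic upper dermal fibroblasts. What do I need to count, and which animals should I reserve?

The usual approach would be to count red cells near the epidermis and take the reticular dermis as my blank, but that assumes the deep tissue is unlabelled. In adult back skin, this trace, efficiently induced, marks dermal sheath, reticular fibroblasts and occasional Sca1+ cells among the adipocytes. That pattern isn't established for tail, but I should score the full depth anyway, or I could reject perfectly good mice.

My blank has to come from separate animals. I'll reserve about three of the same genotype that never receive tamoxifen, matched for age and hair cycle stage. For each mouse and compartment, I'll divide tdTomato+ PDGFRα+ cells by all PDGFRα+ cells, outlining the sheath separately so it doesn't inflate the reticular count. Only the excess over the never-induced value gets credited to the E16.5 dose.

If the induced upper dermis labels well and both groups lack label in the reticular and adipocyte layers, I'll call the tail trace restricted under my conditions. If deep label is present, I'll report it by compartment with background subtracted.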